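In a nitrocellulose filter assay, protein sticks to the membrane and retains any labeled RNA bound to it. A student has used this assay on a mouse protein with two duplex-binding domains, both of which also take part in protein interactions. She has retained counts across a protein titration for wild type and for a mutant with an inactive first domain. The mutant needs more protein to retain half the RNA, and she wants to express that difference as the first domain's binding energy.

Converting the midpoint ratio directly to energy would credit the domain with any change in protein assembly as well. To see why, consider what the filter counts.

Let p be the free monomer concentration. For 1:1 binding, bound RNA divided by free RNA equals p/Kd. An RNA carrying several proteins gives the same counts as an RNA carrying one, so if S is the ratio of all complexes to 1:1 complexes,

bound/free = Sp/Kd.

Protein may also assemble without RNA. With trace probe, p = mP, where P is total protein and m is its monomeric fraction. At the midpoint, bound equals free, giving

Kd(apparent) = Kd/(mS).

If wild type binds simply as a monomer, it follows that

ΔΔG(apparent) = ΔΔG(1:1) − RT ln(mS),

with m and S taken at the mutant's midpoint. Larger complexes raise S while sequestration lowers m, so the error can have either sign. A tenfold distortion is worth about 1.4 kcal/mol at room temperature. A weaker mutant can indeed form larger complexes, apparently by multimerizing, but whether this preparation does so must be measured.

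First, run all variants together on native gels from subnanomolar to micromolar protein, including low and high wild-type concentrations. Even a single mutant band suggests multimers if it runs slower.

Next, and most importantly, size the complexes by gel filtration at three or more concentrations spanning the transition, immunoblotting the fractions. Assembly depends on concentration, so rising mass suggests multimerization. Run protein alone to test whether assembly needs RNA, and RNA alone because it can elute anomalously early. Resolve doubtful stoichiometries by light scattering.

Then challenge preformed complexes with unlabeled RNA. A faster complex suggests redistribution of extra protein, whereas direct probe release fits either 1:1 binding or a stable oligomer.

Finally, assign RT ln[Kd(mutant)/Kd(wild type)] to the domain only if stoichiometries match. Otherwise, report apparent constants with sizes and check against verified monomeric deletions.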